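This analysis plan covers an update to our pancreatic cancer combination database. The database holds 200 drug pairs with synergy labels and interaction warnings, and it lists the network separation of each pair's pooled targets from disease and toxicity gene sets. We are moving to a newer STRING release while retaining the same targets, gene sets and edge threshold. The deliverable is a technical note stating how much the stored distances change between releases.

Each pair is compared with itself across two networks, and distance is the quantity of interest. Raw separation causes trouble when it stands in for harm, because synergistic pairs without warnings tend to be nearer toxicity genes as well as disease genes. This audit draws no inference about harm or efficacy, so the standard calculation is appropriate.

We will restrict both calculations to targets and set members present in the largest connected component of both releases, listing any exclusions. For every pair and gene set, we will compute s = d_AB − (d_AA + d_BB)/2 in each release. Here d_AB is the mean shortest-path distance to the nearest member of the opposite set, while d_AA and d_BB use the nearest other member of the same set.

We will subtract old values from new ones and report the median change, its interquartile range, the rank correlation and the fraction changing sign for each gene set. The largest shifts will be traced to added or removed edges.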